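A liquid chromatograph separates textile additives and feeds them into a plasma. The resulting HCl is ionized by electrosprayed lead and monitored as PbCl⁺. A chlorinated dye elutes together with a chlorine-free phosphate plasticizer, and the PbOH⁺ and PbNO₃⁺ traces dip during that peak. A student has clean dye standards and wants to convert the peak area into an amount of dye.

**What should the student measure first?** She should measure a dye standard with and without matching plasticizer, then divide her sample's area by the fraction of response retained.

**Why not scale by the dip?** It exaggerates chlorine signal loss roughly threefold. Phosphorus converts the reagent ions into PbH₂PO₄⁺, which probably still ionizes HCl. Evidence comes only from model compounds, so she should check spike recovery.

**What predicts this tolerance?** Aqueous formation constants are a useful guide. Lead binds chloride with log K above 1, and more strongly than it binds nitrate.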